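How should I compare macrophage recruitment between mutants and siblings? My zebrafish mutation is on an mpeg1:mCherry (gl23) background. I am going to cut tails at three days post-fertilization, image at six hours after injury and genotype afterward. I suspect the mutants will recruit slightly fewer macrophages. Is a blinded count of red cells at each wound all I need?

You also need a neutrophil marker, because some neutrophils are red in gl23 and will inflate your macrophage numbers. A mutant that recruits fewer neutrophils could therefore appear short of macrophages. Breed in mpx:GFP (i114) and collect two-channel stacks. Ordinarily, about a seventh of all labeled cells at a six-hour tail wound show both colors. Working slice by slice, assign cells with uniformly red and green cytoplasm to the neutrophil total, along with the green-only cells. Keep your blinding, and compare the genotypes on red-only cells.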